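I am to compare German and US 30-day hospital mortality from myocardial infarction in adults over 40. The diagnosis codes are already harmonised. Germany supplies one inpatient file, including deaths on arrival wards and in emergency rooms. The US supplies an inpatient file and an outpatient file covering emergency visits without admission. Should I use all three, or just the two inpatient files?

Mismatched codes are the obvious worry, but harmonisation has dealt with those. What bothers me is that an outcome can decide which file someone enters. Whenever the part left uncollected is rich in the thing being counted, the count runs low. Adrenal tumour organoids grow outside the gel dome they were plated in, so someone imaging only the dome underestimates the yield.

My dome is the US inpatient file. Patients who die before admission lie outside it, while their German counterparts are counted. Germany would look worse partly for recording more completely.

Billing rules decide who becomes an inpatient, so identical codes won't give me equivalent populations. I'll use all three files. To the US inpatient deaths, D, and cases, N, I'll add E, the emergency deaths without admission that have infarction listed first, giving (D + E)/(N + E). I won't add patients transferred onward or released alive. Then I'll standardise by age and sex and report the conventional and corrected ratios together.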